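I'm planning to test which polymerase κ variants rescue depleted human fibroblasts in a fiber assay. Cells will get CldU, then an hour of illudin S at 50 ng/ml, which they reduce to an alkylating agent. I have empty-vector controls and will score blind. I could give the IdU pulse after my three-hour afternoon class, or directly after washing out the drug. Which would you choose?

Your choice sets how long a response gets to develop before you judge it. Measured too soon, a slow response passes for a small or absent one. Stimulated horse neutrophils illustrate this: for unknown reasons, their oxidative burst peaks at nearly an hour, so a short recording borrowed from other mammals makes them look feeble.

Your slow response is fork slowing. Illudin S goes on taking effect for hours after washout, probably because it must be reduced before it can damage DNA. With immediate labeling, even empty-vector cells may look almost normal, and you could credit a useless variant with rescue.

Label after class. Give 25 µM CldU for 30 minutes before the drug, and after treatment leave the washed cells for three hours without drug or label. Then give 250 µM IdU for 30 minutes. Divide median IdU length by median CldU length, using vehicle controls with the same gap. Many tracks won't touch, but allowing for the lag matters more.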